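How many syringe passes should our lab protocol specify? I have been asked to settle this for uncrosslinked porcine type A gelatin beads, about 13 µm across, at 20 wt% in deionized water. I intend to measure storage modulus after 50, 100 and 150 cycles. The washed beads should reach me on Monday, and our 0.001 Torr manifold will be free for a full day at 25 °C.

The natural first move is to use the manifold, since drying without heat sounds harmless. Yet it would leave my powder wetting several times more slowly. Gelation would lag behind, and I might prescribe extra passes that merely give the water time to get in.

Instead I need a shallow, ventilated layer of beads left at room pressure for 24 hours, at 25 °C and near 25% relative humidity. I will bottle it without evacuating it and test for solvent separately if required.

Every cycle count gets a fresh sample from that bottle, with 400 mg of beads on one side and 1.6 mL of deionized water on the other. After purging air and coupling the syringes, I will mix without delay at one cycle per second and 25 °C. Then I will read the modulus at once, using parallel plates at 25 °C, 0.5% strain and 1 Hz.

Vacuum-dried stock needs an hour in its water beforehand, after which it performs much like equally soaked air-dried stock. That goes in a footnote, and I will base the specified count on air-dried beads.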